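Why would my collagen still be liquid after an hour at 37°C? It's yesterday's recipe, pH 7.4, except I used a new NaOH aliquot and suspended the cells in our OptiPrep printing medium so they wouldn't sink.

It's most likely the OptiPrep medium, assuming you measured pH 7.4 in today's final mix.

1. Iodixanol, the ingredient in OptiPrep, reversibly inhibits fibril assembly. As little as 3% (a 1 in 20 dilution of OptiPrep) can keep collagen liquid, so using less may not help. Wash the cells and resuspend them in ordinary medium. Check that the swap didn't also dilute the collagen or change the salt concentration.
2. The NaOH could be the wrong strength if that pH was assumed or judged by color. Measure it, and remake the NaOH if it's off.

To separate these, warm four 100 µL cell-free mixes for 30 minutes, using old or new NaOH, each with and without the printing medium. If none sets, check the collagen stock and 10x buffer.

To limit sinking without OptiPrep, cast into prewarmed plates so the gel sets quickly. If you need it for printing, crosslink covalently, for example by photocuring norbornene-modified collagen with a thiol crosslinker.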